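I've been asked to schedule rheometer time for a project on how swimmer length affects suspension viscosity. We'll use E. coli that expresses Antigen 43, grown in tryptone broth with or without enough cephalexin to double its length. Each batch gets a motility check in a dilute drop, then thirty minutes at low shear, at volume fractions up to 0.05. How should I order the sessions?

The batches are approved under one condition and measured under another. In the drop, cells hardly meet, while in the rheometer they meet all the time. If a treatment changes the outcome of those meetings, approval tells me nothing about it, and no ordering of sessions will separate that change from the intended one.

Here I'd be reading viscosity as an effect of length when it might reflect aggregates. Cephalexin-lengthened cells can stick together far more through Antigen 43 while swimming perfectly well alone. Nobody knows why, and I can't say whether the clumps would survive our shear or which way they'd shift the reading. I could spend the whole booking on curves I can't interpret.

So the first session is a pilot. I'll hold both preparations at 0.05 for thirty minutes, with and without shear, and look for clumps by microscopy. If there are none, the strain can stay. If Antigen 43 produces them, we move both lengths into a flu deletion, which removes the adhesin. I'll then reserve time to show that the untreated mutant has its parent's collective motion and chemotaxis, and that elongated mutants swim properly and remain apart. Paired long and short runs come after that.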